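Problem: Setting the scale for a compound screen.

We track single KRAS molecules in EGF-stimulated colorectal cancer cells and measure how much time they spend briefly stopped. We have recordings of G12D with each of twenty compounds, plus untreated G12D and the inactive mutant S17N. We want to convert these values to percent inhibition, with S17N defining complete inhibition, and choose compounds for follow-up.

Use serum-starved or receptor-inhibited wild-type as the floor. Stops reflect binding to any slow partner. S17N grips the activator SOS1, which after EGF is trapped about twice as much as the effector BRAF. S17N can therefore stop more than G12D, inverting your scale.

Calculate trapped time divided by tracked time, then score 100 × (untreated − treated)/(untreated − floor). Confirm hits with a signaling assay, because this score measures only lost trapping. Findings differ between laboratories, so check where S17N falls against that floor in your cells.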